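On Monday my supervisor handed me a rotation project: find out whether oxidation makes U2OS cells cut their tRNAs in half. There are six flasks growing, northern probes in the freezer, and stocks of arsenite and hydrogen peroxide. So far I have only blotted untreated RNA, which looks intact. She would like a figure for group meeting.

I need to order menadione and treat at 100 µM for two hours before extracting RNA. Either stock on our shelf could mislead me. Arsenite would produce a band that I would blame on oxidation, although N-acetylcysteine (NAC) does not prevent it. Peroxide would leave a nearly empty lane, and I might decide oxidation was irrelevant.

The explanation is that a high yield takes two events. RNH1 has to release its RNases, and oxidation has to inhibit RTCB, the ligase that likely closes their nicks. Arsenite covers the first event and peroxide the second. Menadione covers both, and NAC wipes out its effect.

My figure will have four lanes: vehicle, 5 mM NAC, menadione, and the two drugs together. I will detect 5′ halves from tRNA-Gly-GCC and initiator tRNA-Met, then look for precursor tRNA-Tyr fragments as evidence of stalled RTCB. A second rescue with a non-thiol antioxidant will help show that NAC is doing more than reacting with the menadione.

This picture comes from single doses in one line, and not every lab sees it. I will check it by adding 500 µM arsenite lanes with and without NAC.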